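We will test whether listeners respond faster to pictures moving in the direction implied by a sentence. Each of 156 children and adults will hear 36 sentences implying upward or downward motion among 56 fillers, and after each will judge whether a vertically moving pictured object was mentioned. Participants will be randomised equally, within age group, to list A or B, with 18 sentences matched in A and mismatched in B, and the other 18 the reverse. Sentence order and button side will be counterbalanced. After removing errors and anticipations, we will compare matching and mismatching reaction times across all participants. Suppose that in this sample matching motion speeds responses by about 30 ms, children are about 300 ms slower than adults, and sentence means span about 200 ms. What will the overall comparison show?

Let's label the two sentence sets X and Y. Within one person, matching and mismatching trials use different sentences, so difficulty could masquerade as a matching effect. Suppose X is easier by 40 ms. List A, where X matches, shows an advantage of 30 plus 40, or 70 ms, while list B shows 30 minus 40, or minus 10 ms. With equal lists, we average those and recover 30 ms. The 200 ms spread can therefore distort either list alone, but every sentence serves in both conditions overall.

Could age spoil that cancellation? Each person contributes to both conditions, so the children's extra 300 ms drops out. Because we balanced lists within age group, even sentences that are especially hard for children cancel.

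Removing errors could upset the balance slightly. However, even a two percentage point difference in the children's share of retained trials between conditions would shift a pooled mean by only about 6 ms, and taking each person's difference first removes that.

We should therefore see matching responses about 30 ms faster than mismatching responses overall. That is a fair estimate of the matching advantage, with neither age nor sentence difficulty creating or masking it.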